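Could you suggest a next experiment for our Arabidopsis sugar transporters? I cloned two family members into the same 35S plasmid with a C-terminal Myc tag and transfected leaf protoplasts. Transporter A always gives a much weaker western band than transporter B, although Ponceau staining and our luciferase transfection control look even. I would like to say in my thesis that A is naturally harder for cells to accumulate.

Try another backbone before writing that. A plasmid can suppress one coding sequence while serving its relative well, so even a large gap may disappear after recloning. Ponceau and luciferase would look even either way. The evidence for this is narrow and gives no frequency for protoplasts, but you can test it directly.

1. Read the sequence between the promoter and start codon, and pick a plant vector with a different 5′ leader.
2. Transfer both transporters, preserving the Myc tag and the bases immediately around the start codon.
3. Transfect the four plasmids into one protoplast batch, and repeat with independent DNA preparations.
4. Confirm linear detection with diluted lysates, correct for Ponceau staining, and compare A/B between vectors across experiments.

A changed ratio means the comparison depends on the construct, and a ratio near one removes the basis for your claim. A persistent gap makes an intrinsic cause more plausible and justifies measuring RNA and degradation. If you cannot reclone, name the plasmid and state that the difference may be specific to it.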